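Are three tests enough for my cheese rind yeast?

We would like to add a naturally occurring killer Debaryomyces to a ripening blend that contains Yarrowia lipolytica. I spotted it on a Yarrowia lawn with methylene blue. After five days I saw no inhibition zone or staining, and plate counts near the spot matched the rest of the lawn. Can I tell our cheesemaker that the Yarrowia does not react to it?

You can say "no killing detected; morphology not assessed." Your tests share a blind spot, because a living cell that changes shape passes them all. A yeast can answer a killer toxin with a delayed, white, raised halo containing many elongated cells. Evidence for this is narrow, so check your own pair.

Repeat the assay with a matched toxin-free Debaryomyces alongside, and incubate longer. A known halo-forming pair is the best clock. Without one, inspecting every two days for fourteen days is sensible but unvalidated. Note any ring that looks like dense growth.

Next, scrape lawn from beside each spot and from a remote area into buffered saline. Using a counting chamber and a preset shape definition, work out the elongated-to-normal ratio. Do about ten independent replicates, and repeat your viability counts on the late samples.

The control matters especially here, since Yarrowia readily changes shape with nutrition. Cycloheximide curing suits satellite-encoded toxins but cannot remove chromosomal genes. Unless you have a toxin-free derivative that produces no halo, report any halo as a response to the neighboring yeast, with its cause unresolved.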